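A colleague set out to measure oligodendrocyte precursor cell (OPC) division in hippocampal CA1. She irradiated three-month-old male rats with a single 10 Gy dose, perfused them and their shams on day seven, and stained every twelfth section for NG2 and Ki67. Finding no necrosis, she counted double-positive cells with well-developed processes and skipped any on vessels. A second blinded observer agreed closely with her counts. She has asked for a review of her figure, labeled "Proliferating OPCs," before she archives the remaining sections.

Stain the spare sections from both groups for Iba1 together with NG2 and Ki67, and remove every Iba1+ cell from the OPC count. The figure's label depends on this step.

Her criteria exclude pericytes but admit microglia, which can label for NG2 and usually retain their processes during division. No necrosis is needed for this to happen. At this age, dose and interval, she should expect dividing microglia to rise about eightfold, even if total microglial density falls. The error therefore differs between groups and tends to enlarge her effect. The second observer followed the same criteria and shares the same bias.

The recount should proceed as follows.

1. Image the triple-labeled irradiated and age-matched sham sections as confocal stacks with steps of about 0.5 µm. Do not substitute CD68, which is undetectable in many microglia.
2. Follow each Ki67+ nucleus through the stack and accept a marker only if it surrounds that nucleus. NG2+ processes often touch neighboring microglia.
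3. Record Iba1+ cells as microglia or macrophages whatever their NG2 signal. Record nonvascular NG2+/Iba1− cells as presumptive OPCs.
4. Stain further sections for NG2, Iba1 and PDGFRα, and confirm that nearly all NG2+/Iba1− cells express PDGFRα.
5. Plot both dividing populations per cubic millimeter, keeping regions, ages and time points separate.

For each group, she should calculate c, the fraction of NG2+/Ki67+ cells that are Iba1+. Multiplying her pooled fold change by (1 − c_treated)/(1 − c_sham) gives the corrected value. How often dividing microglia label for NG2 is not well established, so c must come from her own slides.

A real OPC increase will probably remain, although it will not demonstrate a larger population or new oligodendrocytes. If the spare sections prove unusable, the label should read "proliferating NG2+ cells, which may include OPCs and microglia."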